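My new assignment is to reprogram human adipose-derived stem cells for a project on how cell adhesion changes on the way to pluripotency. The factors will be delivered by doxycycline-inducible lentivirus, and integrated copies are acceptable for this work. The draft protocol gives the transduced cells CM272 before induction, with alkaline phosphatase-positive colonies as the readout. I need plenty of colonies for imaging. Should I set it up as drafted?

CM272 makes me stop and look at the vector, because the two have to be chosen together. When the drug is added to human fibroblasts after Sendai transduction, no iPSC colonies form, even though Sendai is very efficient alone. If this were a Sendai protocol, I would drop the drug or change vectors, since extra wells cannot rescue a yield of zero.

My factors come from inducible lentivirus, though. The likely explanation for the Sendai failure is that the drug sets off an antiviral response that suppresses the vector's RNA replication, and lentivirus doesn't depend on that replication. More to the point, CM272 more than doubles colony yield in adipose-derived stem cells with the vector I am using. Integration would be the reason to look elsewhere, and this project accepts it.

So the work goes in this order.

First, I'll transduce the cells with the inducible factors and keep doxycycline out of the medium, so that the drug treatment comes before induction.

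Second, I'll give the transduced cells 200 nM CM272 for 48 hours, which is the working schedule for this vector.

Third, I'll replace that medium and start doxycycline. The drug does not reprogram cells by itself, so the factors still have to be switched on and maintained as usual.

Fourth, I'll carry the cultures through our normal reprogramming medium changes, taking images as the colonies emerge.

Fifth, I'll stain the counting wells around day 30 and score the alkaline phosphatase-positive colonies, leaving separate wells unstained for any clones I want to pick. The gain I expect is in colony number, which is just what the imaging needs.

Nothing here calls for a different vector or for giving up the enhancer. I'm keeping the draft and will thaw the cells this week.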